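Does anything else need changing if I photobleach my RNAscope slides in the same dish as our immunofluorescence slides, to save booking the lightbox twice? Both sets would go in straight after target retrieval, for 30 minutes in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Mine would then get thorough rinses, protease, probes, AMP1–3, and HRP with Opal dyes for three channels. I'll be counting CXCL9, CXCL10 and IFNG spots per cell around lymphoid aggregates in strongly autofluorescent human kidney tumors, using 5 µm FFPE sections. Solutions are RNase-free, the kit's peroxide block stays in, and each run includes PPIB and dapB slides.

That bleaching recipe suits immunofluorescence because an antibody only needs a small protein epitope to survive, and many tolerate alkaline peroxide well. RNAscope needs stretches of RNA intact enough for several adjacent probe pairs to bind. Alkali promotes cleavage of the RNA backbone, while peroxide under strong light can oxidize bases and break strands, especially where iron is present, as it often is in hemorrhagic kidney tumors. Straight after retrieval, you have also removed some of the protection that crosslinking provided.

The kit's own peroxide block might seem reassuring, but it is a short treatment, normally before retrieval, without added alkali or intense illumination. It doesn't establish that RNA survives thirty minutes in this bath. RNase-free solutions prevent enzymatic damage only. Thorough rinsing should deal with carryover into the protease and HRP steps, but cannot repair targets already lost.

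Partial loss would matter for your readout. IFNG may give only a few spots per cell, so positive cells could become negative while strong CXCL9 signal still looks convincing. PPIB would reveal wholesale destruction, but it is abundant enough to pass despite substantial loss, particularly without an unbleached comparison. A clean dapB slide says nothing about sensitivity. I can't tell how much signal you would lose, and the run as planned wouldn't tell you either.

You still need to manage the autofluorescence, and moving the bath to the end would put the Opal dyes at risk. A lipofuscin quencher applied after development avoids exposing the RNA before detection and needs no lightbox, although it can dim spots and may leave some background.

Keep your slides out of the shared dish, run the standard RNAscope pretreatment, and quench after the last Opal step. Try this first on adjacent sections from one tumor, with and without quencher. If dim spots remain countable and background falls, use it throughout. If it hides spots or barely helps, omit it and separate the autofluorescence at imaging using an unstained reference section.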